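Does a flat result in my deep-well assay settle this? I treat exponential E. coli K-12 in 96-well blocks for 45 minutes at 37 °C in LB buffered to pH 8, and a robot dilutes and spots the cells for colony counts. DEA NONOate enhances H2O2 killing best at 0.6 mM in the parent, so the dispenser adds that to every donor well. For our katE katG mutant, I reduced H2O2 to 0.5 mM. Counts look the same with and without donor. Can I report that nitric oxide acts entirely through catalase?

**Best answer:** That report would probably overlook a second pathway, because 0.6 mM donor can give a false negative in this mutant. Lower the donor too, starting at 0.06 mM with your 0.5 mM H2O2.

Nitric oxide (NO) blocks respiration, promoting iron reduction and Fenton damage, and this effect saturates near 0.03 mM donor. Nearly complete catalase inhibition takes about 0.6 mM, which explains your optimum in the parent. However, NO also protects against H2O2. With catalase deleted, the extra donor adds protection that can cancel the remaining sensitization.

Set up the next block as follows.

1. Cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2, using sixteen wells per culture. Keep your treatment time and medium.
2. Check the range in your blocks, since pH and gas loss alter NO exposure. If you can measure oxygen consumption, find the lowest donor dose that stops it and cover up to about five times that dose.
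3. Divide each count by the untreated count to obtain S. Calculate I = log10[S(both) / (S(donor) × S(H2O2))] for every pair. Negative values mean sensitization, and positive values mean protection.
4. Plot I against donor dose, allowing the curve to turn. At 0.5 mM H2O2, expect a dip at 0.06–0.15 mM and a return toward zero at 0.6 mM. Where peroxide is strongly lethal, high donor may improve survival.
5. Test the pathway in the catalase mutant background. Deleting the flavin reductase gene fre should nearly abolish the dip. Deleting both ndh and nuo should make cells hypersensitive to H2O2 alone, with low and high donor both protecting.

Report no detectable remaining target only if the whole grid lacks sensitization. These expectations rest on one strain background and medium at peroxide levels well above physiological estimates. Protection may involve iron binding, but that is unproven.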